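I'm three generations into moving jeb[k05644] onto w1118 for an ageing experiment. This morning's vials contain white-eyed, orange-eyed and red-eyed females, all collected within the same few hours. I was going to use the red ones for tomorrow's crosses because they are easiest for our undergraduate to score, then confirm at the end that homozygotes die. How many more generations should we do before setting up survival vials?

Save the orange females today. In this stock, orange marks the jeb insertion and red marks a second insertion that is now recombining away. Both derivatives are homozygous lethal, so your final check would pass even after you had lost jeb[k05644].

Mate virgins of each shade singly to w1118 males. Once they have larvae, test the mothers by PCR with one primer in the transposon and one in adjacent jeb sequence. Run transposon-internal and genomic control reactions too, including both parental stocks. Choose families by the junction band. An internal band without it means an insertion elsewhere.

Some red flies will carry both elements, so inspect shades every generation. Complete at least six generations, continue until carriers give one pigmented shade, and genotype again.

Compare lifespan and jeb mRNA with white-eyed siblings, keeping the red-only line as another control. Expect true heterozygotes to lose only about a quarter of the transcript, while the wrong line may show an increase. Paler need not mean correct in other stocks, so always check the junction.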